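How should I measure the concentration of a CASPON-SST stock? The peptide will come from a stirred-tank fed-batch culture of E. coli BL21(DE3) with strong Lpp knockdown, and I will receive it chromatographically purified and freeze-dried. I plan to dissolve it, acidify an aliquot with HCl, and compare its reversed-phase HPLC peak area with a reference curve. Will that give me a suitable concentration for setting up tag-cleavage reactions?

Yes, go ahead with HPLC. Acid treatment followed by HPLC often misses nearly all of this peptide when the sample is culture supernatant from a reactor with strong Lpp knockdown. Those samples need quantifying by SDS-PAGE without pretreatment. Your material will already be purified, and HPLC works for purified CASPON-SST, so its reactor origin gives you no reason to add a gel.

Dilute the aliquot into your calibration range, convert peak area to concentration, and multiply by the dilution factor. Use that value to set up your cleavage reactions.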